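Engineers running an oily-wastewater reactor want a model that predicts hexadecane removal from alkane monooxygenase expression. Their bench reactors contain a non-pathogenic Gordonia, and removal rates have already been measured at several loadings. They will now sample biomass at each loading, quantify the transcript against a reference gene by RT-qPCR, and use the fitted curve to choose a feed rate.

Start with what the instrument counts. For each gene, measured copies are roughly N × L × R × I + D, where N is the true transcript number, L the fraction released, R the fraction recovered, I the fraction still amplifiable and D contaminating DNA. Dividing by a reference cancels only shared losses. Unequal damage therefore enters the curve and the chosen feed rate.

First, L must rise without lowering I. Steel beads usually sacrifice integrity, probably through shear, while plentiful lysozyme opens even this mycolic acid envelope gently. Hence, digest about 10 mg of drained biomass in 100 µL of detergent-free, 40 mg/mL lysozyme for one hour at 37 °C.

Second, purification must preserve R and I. Use a silica column with its own lysis buffer, since TRIzol after digestion seldom returns intact RNA. Verify distinct ribosomal bands.

Third, D must be negligible, which requires DNase and controls omitting reverse transcriptase.

Finally, N is assumed constant during digestion. That remains unverified, so compare with biomass stabilized at sampling before fitting small differences between loadings.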